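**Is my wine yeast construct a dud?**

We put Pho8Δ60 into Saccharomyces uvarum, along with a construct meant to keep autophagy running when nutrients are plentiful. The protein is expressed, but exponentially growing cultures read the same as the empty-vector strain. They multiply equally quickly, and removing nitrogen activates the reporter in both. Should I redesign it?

**Accepted answer:** Try halting division before rebuilding anything. Multiplying cells can thin out activated reporter until genuine induction resembles background. Sharing a growth rate does not undo this, and starved cells largely avoid it. Treat both strains with hydroxyurea for four to eight hours, then look for rising specific activity with the construct only. The 200 mM dose comes from limited work in S. cerevisiae, so confirm that it arrests your species, preserves TORC1-dependent Sch9 phosphorylation, and leaves the vector strain at baseline. A negative under those conditions is a better reason to redesign.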